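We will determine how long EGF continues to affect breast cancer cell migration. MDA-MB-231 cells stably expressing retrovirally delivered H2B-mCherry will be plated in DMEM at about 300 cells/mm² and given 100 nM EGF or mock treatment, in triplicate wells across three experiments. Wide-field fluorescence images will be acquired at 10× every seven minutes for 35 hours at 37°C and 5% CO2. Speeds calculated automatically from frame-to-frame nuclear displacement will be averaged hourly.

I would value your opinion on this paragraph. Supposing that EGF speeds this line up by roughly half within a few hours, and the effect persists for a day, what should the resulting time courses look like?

H2B-mCherry is incorporated into chromatin, giving each cell a bright, compact marker whose displacement reports movement. At a rough baseline of 0.5 µm/min, a nucleus travels about 3.5 µm between frames. That is measurable at 10× and far below the roughly 60 µm spacing between cells, so automatic linking should work well. Each hourly value averages eight or nine steps per cell.

Could the tagged histone itself alter motility? It is generally well tolerated and has no direct role in EGF signalling or the migration machinery. Both groups also come from the same labelled population, so any modest shift in baseline is shared. To mislead you about duration, the label would have to change the EGF response specifically, and nothing here suggests that it does.

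The mock curve should therefore be fairly flat, perhaps with some early settling and a slow drift as cells multiply. The EGF curve should start near it and climb over the first few hours to about 1.5 times the mock speed, or roughly 0.75 µm/min on the baseline above. It should remain elevated through about 24 hours. If the effect then fades, the curves will converge during the remaining 11 hours, and if they are still apart at the end, report the duration as at least 35 hours.

The design suits the question. Plot both curves with uncertainty calculated across the three experiments.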